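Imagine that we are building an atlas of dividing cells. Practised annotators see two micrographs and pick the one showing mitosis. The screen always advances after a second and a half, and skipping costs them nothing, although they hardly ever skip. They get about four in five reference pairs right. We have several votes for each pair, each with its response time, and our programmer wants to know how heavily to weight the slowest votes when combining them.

Give votes cast at the deadline almost no weight, even on easy pairs. People who have learned a time limit tend to settle for ever less evidence as it approaches, penalty or no penalty. That would explain why skips are so rare. A model with a constant evidence requirement keeps late votes comfortably above chance, but you should expect a gradual slide towards a coin toss, so taper the weights accordingly. Now, this comes from motion tasks, and labs disagree about it. Before fixing the weights, fit accuracy against time on your reference pairs and read off the deadline value.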